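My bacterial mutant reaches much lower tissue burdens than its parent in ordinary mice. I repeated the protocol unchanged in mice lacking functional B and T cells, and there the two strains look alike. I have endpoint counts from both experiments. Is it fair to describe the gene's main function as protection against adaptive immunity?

So far, you can say only that you detected no difference at that dose. An inoculum that exposes a weakness in ordinary mice can conceal it in permissive ones, and tenfold fewer organisms may uncover a gap of tenfold or more. The evidence is narrow and the likely explanation, a ceiling on burden, is untested, so check your own system.

Test both strains in the immunodeficient host at the original dose and at one tenth of it, going lower if needed. Pick a dose that separates them while the parent still infects reliably and is easily measured. Repeat there with roughly ten new animals per group and a complemented strain. Publish every dose, even if none separates them.

A persistent defect shows a function independent of adaptive immunity, although evasion could contribute too. Measure that contribution by comparing the parent-minus-mutant gap in mean log10 burden between hosts at the same dose, using an interaction test.

Your interpretation becomes credible if equivalence holds near the parent's infectious threshold and the defect in ordinary mice appears only as adaptive responses develop.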